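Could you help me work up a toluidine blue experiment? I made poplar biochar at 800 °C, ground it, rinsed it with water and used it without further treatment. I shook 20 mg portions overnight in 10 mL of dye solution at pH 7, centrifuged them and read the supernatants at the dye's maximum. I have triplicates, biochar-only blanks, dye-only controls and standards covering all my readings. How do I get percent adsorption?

You can use the ordinary depletion calculation. It becomes unreliable when biochar has been strongly oxidized with nitric acid or a harsh nitric/sulfuric acid treatment. Such material can shed brown fragments that apparently bind dissolved dye and shift its band, which a blank cannot correct. Your high-temperature char was only ground and rinsed, so that cause is absent.

1. Subtract the mean biochar-only reading from each test reading, with all readings zeroed against the same buffer.
2. Convert each corrected absorbance to a residual concentration, Cf, using your standards and allowing for any dilution.
3. Convert the dye-only control readings to obtain C0. Using this measured value helps account for dye lost to the tube walls.
4. Calculate percent adsorption as 100 × (C0 − Cf)/C0 for each tube.

Report the mean and standard deviation of the triplicates. Give the starting dye concentration, the pH, the contact time and your dose of 2 g/L alongside them, because the percentage depends on those conditions.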